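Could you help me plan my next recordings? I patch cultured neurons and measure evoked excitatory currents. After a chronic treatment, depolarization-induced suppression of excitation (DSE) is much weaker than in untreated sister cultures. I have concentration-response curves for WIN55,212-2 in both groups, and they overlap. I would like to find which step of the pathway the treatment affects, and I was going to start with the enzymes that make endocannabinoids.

A high-efficacy agonist such as WIN can keep its usual maximum and EC50 even when CB1 function is too weak to support DSE. The likely reason is receptor reserve: WIN needs only a fraction of the receptors, whereas a partial agonist needs most of them. Before turning to the enzymes, test the receptor with 2-AG and THC.

Start by applying roughly 0.1–10 µM 2-AG to treated and control sister cultures, which bypasses its synthesis. Expect a control EC50 near 0.4 µM, and adjust the range until both curves plateau. Then test the partial agonist THC at roughly 0.01–1 µM. Stimulate at 0.1 Hz, since faster rates weaken inhibition by partial agonists, and run your WIN comparator at that rate too.

Calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude), fit logistic curves, and compare EC50 and maximum. If responses are too small to fit, use two-way ANOVA across shared concentrations.

If 2-AG is less effective, repeat a submaximal concentration after blocking its breakdown with 1 µM JZL184. Prolonged DSE shows that the blocker works, and a persisting deficit argues against faster degradation. Check specificity at adenosine A1 receptors with the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

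Weaker 2-AG and THC responses mean impaired CB1 signaling, despite normal WIN curves. Call it reduced function, because altered coupling could explain it without any receptor loss. If all three agonists act normally, go on to endocannabinoid supply. Inhibitory synapses need separate tests, as they can carry much more CB1 and may be spared.

The evidence for this pattern is limited and results differ between labs, so check it by comparing all three agonists within your own culture batches.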